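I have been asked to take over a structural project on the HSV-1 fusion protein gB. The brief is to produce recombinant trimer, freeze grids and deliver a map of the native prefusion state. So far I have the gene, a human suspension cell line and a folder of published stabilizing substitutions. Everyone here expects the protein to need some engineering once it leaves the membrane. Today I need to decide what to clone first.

I will clone the full-length wild type first and see what it does unaided. That means mature residues 31–904 after a signal peptide and affinity tag, solubilized with DDM/CHS at pH 8. The protein brings its own restraints, since the membrane-proximal region grips the fusion loops and the helix near 90–105 tethers adjacent protomers. With those intact, something like eight in ten particles should stay closed.

The folder is tempting, but preventing the final state does not guarantee the initial one. Both have straight central helices. H516P or N511P would favor the bent helices of the primed intermediate, leaving me with a homogeneous sample of the wrong conformation.

During processing I must split the prefusion-looking particles in three dimensions. I will score tight helices under a sealed top as closed, and splayed, kinked helices under a cracked top as primed. The expected proportion is not widely established, and aggregated postfusion trimers can escape counting, so I will also watch for aggregates.

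Only if the mixture gets in my way will I introduce S392C/A527C, alone, to hold every trimer closed.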